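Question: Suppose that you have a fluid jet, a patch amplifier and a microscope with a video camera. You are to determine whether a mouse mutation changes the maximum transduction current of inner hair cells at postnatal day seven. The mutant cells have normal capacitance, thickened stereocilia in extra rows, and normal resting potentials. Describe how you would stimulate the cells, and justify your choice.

Model answer: The task is to saturate a response through a delicate structure whose shape differs between groups. Shape can alter how well a stimulus is delivered. Weak driving then leaves some parts idle, while strong driving causes damage, and the response can level off short of its real limit.

Here the jet probably understimulates some mutant rows, and enlarging the sinusoid can pull the rows apart before all their channels open. Both errors lower the mutant's value, so a real increase might be reported as no change.

I would therefore keep the sinusoid below the drive that splits pilot bundles, and seek further current with an excitatory offset. As a first attempt, I would place a 100 ms step toward the tallest row between two identical five-cycle, 50 Hz bursts. Watching the bundle, I would raise the step from a quarter of the peak drive until the second response grew no further.

For each genotype I would calculate R, the second burst's mean peak-to-peak current divided by the first's, with stepless pairs as controls. R near one with flattened peaks supports saturation, and R below one suggests adaptation, rundown or damage. R above one suggests that the sinusoid alone fell short, and I would take the largest reproducible current as my estimate.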